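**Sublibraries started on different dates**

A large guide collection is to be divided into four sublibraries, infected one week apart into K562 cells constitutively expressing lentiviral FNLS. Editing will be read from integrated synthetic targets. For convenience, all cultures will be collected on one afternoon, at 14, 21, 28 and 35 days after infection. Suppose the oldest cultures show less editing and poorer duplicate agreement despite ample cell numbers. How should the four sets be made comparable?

**Diagnosis.** Look at culture age before blaming the guides. In this system, average C-to-T editing and replicate agreement decline from about three weeks after infection. Edits persist, but their share of the culture depends on which cells proliferate, and ample coverage does not stop selection. A shared collection date therefore confounds sublibrary with time since infection.

**Remedy.** Give every sublibrary its own calendar. Infect it in two separate replicates, keep both above starting coverage, and freeze pellets at intervals of three or four days, including its own days 10, 14 and 17. Identify the stable days from mean editing, replicate correlation at positions 4–8, and correlation between days. Reject late samples in which editing or agreement drops.

Remove guides below 100 reads in any retained sample and sum each guide's reads over the stable days within each replicate. Serial pellets are not independent, so recheck agreement between infections, expecting roughly 0.9, before adding them together.

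Cancel the shared harvest, and compare the sublibraries using each one's pooled days 10–17.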